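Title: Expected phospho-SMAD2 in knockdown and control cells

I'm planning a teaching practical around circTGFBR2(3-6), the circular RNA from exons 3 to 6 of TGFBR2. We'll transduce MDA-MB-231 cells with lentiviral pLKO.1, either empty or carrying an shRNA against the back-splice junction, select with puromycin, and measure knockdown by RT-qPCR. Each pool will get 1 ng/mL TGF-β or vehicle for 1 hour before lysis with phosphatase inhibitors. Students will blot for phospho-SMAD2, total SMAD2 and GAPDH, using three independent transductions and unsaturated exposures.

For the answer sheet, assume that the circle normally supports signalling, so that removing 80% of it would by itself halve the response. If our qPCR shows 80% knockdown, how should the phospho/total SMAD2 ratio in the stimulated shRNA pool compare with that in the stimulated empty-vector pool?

The prediction depends on whether anything besides loss of the circle separates the two pools. The hairpin is the main candidate, since an empty vector does not control for unintended silencing. Its seed could repress other transcripts, and each half of the junction matches linear TGFBR2 mRNA. However, a guide centred on the junction has only about ten contiguous matching bases on either side, too few for efficient cleavage. Seed effects are usually modest and would have to shift SMAD2 phosphorylation nearly twofold to erase the expected difference. That is possible for an individual hairpin, but nothing here makes it likely.

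The handling could also contribute. Virus, any polybrene and puromycin stress cells, but both pools receive them and express the resistance gene, so little difference should persist after recovery. The ligand's usual acid and albumin carrier is greatly diluted, and phosphatase inhibitors preserve both lysates alike. Serum and autocrine TGF-β may add basal phospho-SMAD2, but this should be small beside the one-hour response to 1 ng/mL, and the vehicle lanes will reveal it.

The answer sheet should therefore give a phospho/total SMAD2 ratio in the stimulated shRNA pool of about half that in the stimulated empty-vector pool, with total SMAD2 and GAPDH essentially unchanged. If basal phosphorylation is appreciable, the halving applies to the increase over vehicle, and the raw ratio may be slightly above half.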